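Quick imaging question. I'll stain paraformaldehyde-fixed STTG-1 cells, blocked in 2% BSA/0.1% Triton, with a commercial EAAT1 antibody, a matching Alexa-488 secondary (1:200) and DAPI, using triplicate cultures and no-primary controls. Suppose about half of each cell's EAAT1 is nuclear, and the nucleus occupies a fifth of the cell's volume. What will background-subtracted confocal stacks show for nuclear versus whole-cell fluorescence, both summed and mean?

With unsaturated detection and comparable labelling across the cell, summed fluorescence follows the amount of EAAT1 in a region, while mean fluorescence follows that amount divided by the region's volume. Use DAPI to define a three-dimensional nuclear mask, and include the nucleus within a whole-cell mask covering the full depth of the stack.

Antibody binding to something else could distort those proportions. Your no-primary controls account for autofluorescence and stray secondary binding, and BSA reduces general sticking. They do not test the primary's specificity, but its off-target signal would have to be substantial to change this prediction. As a rough illustration, if a tenth of the total signal were off-target and all in one compartment, the nuclear share would move only to 45% or 55%. Nothing you describe suggests a larger contribution, and you are starting from a stated EAAT1 distribution, so I would use the direct calculation.

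Half the signal in a fifth of the volume gives a relative mean of 0.5/0.2 = 2.5. The remaining half occupies four fifths of the volume, giving 0.5/0.8 = 0.625.

Expect clearly bright nuclei, with summed nuclear fluorescence about 50% of the whole-cell sum, and mean nuclear fluorescence about 2.5 times the whole-cell mean, or four times the mean outside the nucleus.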